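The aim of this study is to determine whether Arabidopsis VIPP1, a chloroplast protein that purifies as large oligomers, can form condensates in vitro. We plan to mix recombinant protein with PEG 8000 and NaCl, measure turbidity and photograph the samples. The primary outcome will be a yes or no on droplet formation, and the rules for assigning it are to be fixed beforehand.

Any sample that aggregates will be retested after disassembly before we assign a no. The related Synechocystis protein IM30 aggregates under crowding when assembled, yet gives droplets when urea or mutation disrupts its barrels. That switch is unproven for VIPP1, so 3 M urea is our starting value.

We will first check size by light scattering and folding by circular dichroism in 3 M urea, without PEG or salt. If oligomers persist or the core unfolds, we will titrate to the lowest concentration that dissociates them and spares the core.

The retest will hold that final urea concentration, with 32 µM protein, 20 mM HEPES at pH 7.6, 100 mM NaCl and 10% (w/v) PEG 8000. Controls will have buffer only, urea only, and PEG plus salt without urea. Turbidity at 350 nm will be recorded at five minutes. Because aggregates also scatter light, differential interference contrast images at fifteen minutes will decide the classification.

Droplets will be reported as condensation after disassembly and cross-checked with an assembly-defective variant in urea-free buffer.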